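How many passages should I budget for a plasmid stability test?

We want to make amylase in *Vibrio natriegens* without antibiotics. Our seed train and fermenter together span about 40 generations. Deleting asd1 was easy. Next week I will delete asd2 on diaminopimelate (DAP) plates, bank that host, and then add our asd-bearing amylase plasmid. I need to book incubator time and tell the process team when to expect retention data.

Four passages at 1:1,000, each regrown to the same density, give about 40 generations. The bigger risk to your schedule is having no strain to passage. Added DAP apparently fails to rescue *V. natriegens* lacking all Asd activity, perhaps through poor uptake. Your first knockout was easy because asd2 remained.

Put the amylase plasmid in before deleting asd2. Have it express asd1 constitutively, without the guide target or deletion arms, and give it an origin and temporary marker compatible with your editing plasmid. Select for both on normal salt-supplemented medium. Verify loss of both chromosomal genes by PCR from outside the arms and sequencing, since these mutants will not require DAP.

The evidence is limited to unsuccessful constructions in one background, so also edit an empty-vector strain on DAP. Getting deletions only with complementation implicates failed rescue.

Once you have a verified clone, cure the editing plasmid and start the antibiotic-free passages. At each transfer, plate nonselectively and score the fraction of colonies carrying the plasmid. Date your booking from that verified clone.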